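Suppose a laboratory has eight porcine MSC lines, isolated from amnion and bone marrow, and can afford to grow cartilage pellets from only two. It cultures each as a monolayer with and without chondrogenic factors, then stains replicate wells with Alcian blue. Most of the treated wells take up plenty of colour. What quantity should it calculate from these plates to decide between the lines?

Locate the dye before measuring it, using phase contrast alongside brightfield. Total stain is T = C + M, where C lies within cells and M is deposited matrix. Cartilage requires M, yet equal totals can hide almost pure C. Subtracting controls leaves ΔC + ΔM, and dividing by cell number leaves C/N + M/N. Neither isolates M, but position does.

Hence calculate S = f(induced) − f(control), where f is the fraction of fields with blue outside cell outlines. Advance only lines with reproducibly positive S. This score remains unvalidated, so verify the choice in pellets.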